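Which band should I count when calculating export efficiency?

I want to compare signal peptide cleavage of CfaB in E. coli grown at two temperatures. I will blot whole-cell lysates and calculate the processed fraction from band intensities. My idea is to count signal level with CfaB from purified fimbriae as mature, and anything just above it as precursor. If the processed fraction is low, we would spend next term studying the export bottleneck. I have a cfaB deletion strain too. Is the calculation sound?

The arithmetic is fine, but your rule for assigning bands would count mature protein as precursor. CfaB in E. coli whole-cell lysate consistently runs above CfaB from purified fimbriae, so you could calculate poor processing in cells that process it fully. What in the lysate slows it is unsettled, but mixing purified CfaB into lysate brings it to about the native position. Use that mixture to define where mature protein runs.

1. Suspend both test cultures and the deletion strain in one buffer at one cell density. Take the most care here, since the match is what makes the reference account for cell contents, buffer and load together.
2. Add purified CfaB to some deletion lysate, starting with 500 ng per lane. Using a test lysate would leave you unable to distinguish added protein from native protein.
3. Prepare a pure standard with the same amount of CfaB, and a sample of deletion lysate with nothing added.
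4. Combine each sample 1:1 with 2x Laemmli buffer. Load equal volumes on one gel, keeping the two standards adjacent, then blot and image without saturating the bands.
5. Exclude background bands seen in the plain deletion lane. Assign the test band that aligns with the mixed standard as mature CfaB.
6. Look for a specific band above that position. An uncleaved signal peptide adds real mass, so precursor will remain above the mixture. Establish that such a band is precursor, for example by mass spectrometry, before counting it.
7. Using background-subtracted intensities, calculate the processed fraction as mature signal divided by the sum of mature and precursor signals.

Expect the native band to sit above the pure standard and about level with the mixture. If it is the only specific band at both temperatures, report no detectable precursor and leave the export bottleneck project off next term's schedule.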